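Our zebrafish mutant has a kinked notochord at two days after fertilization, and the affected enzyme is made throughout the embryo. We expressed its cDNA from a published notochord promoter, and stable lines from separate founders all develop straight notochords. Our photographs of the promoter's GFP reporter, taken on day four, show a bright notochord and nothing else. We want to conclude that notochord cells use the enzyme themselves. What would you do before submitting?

First find out where that promoter is active before day two. The notochord forms well before your photographs were taken, and transient expression in nearby somites could have supplied the rescue. Separate founders would share any such activity.

Promoter reputations can conceal this. The worm excretory promoters pgp-12 and glt-3 also express elsewhere in embryos, which is why rescue with them needs confirmation, for instance with the T28H11.8 promoter. Your fragment may be clean, but only looking will tell.

1. Image whole embryos from before gastrulation until scoring, matching the rescue fragment and, ideally, its copy number.
2. If you find expression elsewhere, select other promoters from expression atlases, screen their reporters and repeat the rescue. Check onset, because a late driver makes failure uninformative.
3. Test necessity by depleting the enzyme with the verified driver, confirming that somites keep it.
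4. Include driver-only and tag-only fish if you use a degron. Host machinery can act unaided, as worm ZIF-1 does on ZF1 tags in early somatic cells unless removed by zif-1(gk117).

Until then, describe notochord autonomy as plausible but unestablished.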